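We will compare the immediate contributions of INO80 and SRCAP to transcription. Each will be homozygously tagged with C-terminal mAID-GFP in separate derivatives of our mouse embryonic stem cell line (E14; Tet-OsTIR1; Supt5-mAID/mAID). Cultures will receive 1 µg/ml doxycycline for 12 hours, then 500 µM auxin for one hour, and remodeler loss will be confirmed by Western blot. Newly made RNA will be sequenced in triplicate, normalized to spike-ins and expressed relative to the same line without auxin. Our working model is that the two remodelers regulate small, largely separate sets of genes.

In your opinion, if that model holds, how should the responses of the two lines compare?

Let's write out what carries a degron in each line. One has INO80-mAID-GFP and the other has SRCAP-mAID-GFP, but both inherit Supt5-mAID/mAID from the parent. Doxycycline induces OsTIR1, and once we add auxin, it targets every accessible mAID-tagged protein. So we remove INO80 plus SPT5 in one line, and SRCAP plus SPT5 in the other.

How much does that matter? SPT5 is a core RNA polymerase II factor that stabilises paused polymerase and supports productive elongation at most active genes. Both alleles are tagged, and an hour is typically enough for substantial degradation. Newly made RNA will report the consequences immediately. For us to ignore this, SPT5 would have to be largely spared under conditions that destroy the remodelers, which is unlikely.

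Now let's see whether our controls rescue us. The cultures without auxin retain SPT5, so its loss is included in every fold change. Spike-ins will faithfully reveal the global decrease, and remodeler Westerns will look successful without showing its cause. We could subtract the response of the auxin-treated parent, but we would still be measuring remodeler function in cells whose transcription is already badly impaired.

So even if our model holds, we should expect the two lines to look very similar, with a broad fall in polymerase II transcription dominated by SPT5 loss. The small, separate remodeler effects would be largely obscured, and the overlap would not show shared function. We should rebuild both lines in a Tet-OsTIR1 parent with untagged Supt5, and include that parent with and without auxin as a control. An SPT5 blot of the current parent after doxycycline and auxin would quickly confirm the problem before we do any tagging.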